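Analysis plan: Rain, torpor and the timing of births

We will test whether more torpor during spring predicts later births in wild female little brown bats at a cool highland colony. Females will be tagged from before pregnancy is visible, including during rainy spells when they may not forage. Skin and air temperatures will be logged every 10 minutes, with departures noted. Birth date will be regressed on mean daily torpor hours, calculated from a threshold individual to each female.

The early-season females need particular attention. In wild little brown bats at cool sites, some of these read cold for days or until evening departure, and pregnant ones can stay cold for most of a day. Thresholds derived from such records fall, so cold periods count as normal. Heavy torpor users could enter our regression as light users and distort the slope.

Before modeling, we will graph every female with air temperature, departures and three reference values: mode, pre-departure reading and 80th percentile. Even the percentile is cold unless upward of about a fifth of readings are warm.

Only references on a plateau above about 32°C will be accepted. Torpor will mean two or more consecutive readings over 3°C below that reference. We will retain the mode where all three pass, and report sensitivity to the choice where only some pass. Where none passes, we will check attachment, remove faulty readings and attempt a reference from warm spells. Females without these will be flagged.

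We will fit the regression with and without flagged females, and again using daily minimum skin temperature.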